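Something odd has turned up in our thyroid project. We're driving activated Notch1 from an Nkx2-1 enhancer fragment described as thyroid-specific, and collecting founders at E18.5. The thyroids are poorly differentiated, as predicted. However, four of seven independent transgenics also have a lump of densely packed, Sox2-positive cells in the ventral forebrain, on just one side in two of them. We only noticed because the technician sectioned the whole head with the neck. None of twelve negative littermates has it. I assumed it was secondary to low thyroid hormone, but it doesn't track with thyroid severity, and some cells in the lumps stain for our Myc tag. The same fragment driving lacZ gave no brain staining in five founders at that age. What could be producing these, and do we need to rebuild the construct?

My best bet is that the fragment is briefly active in early ventral forebrain progenitors, and activated Notch traps them in that state. Nkx2-1 is normally expressed in the medial ganglionic eminence, preoptic area and hypothalamus. Cells carrying lacZ would differentiate and switch the fragment off, leaving nothing at E18.5, whereas cells making Notch would stay Sox2-positive, keep it on and accumulate. Founder mosaicism would explain the one-sided lumps.

Less likely, the Notch construct has acquired brain activity through its coding sequence or a cloning difference, so compare the two plasmid sequences. Four independent founders effectively exclude insertion effects, and the Myc staining argues against hypothyroidism.

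Start by staining adjacent sections for Myc, Nkx2-1, Ki67 and Hes1, or use a Hes5 in situ. Cycling, Nkx2-1-positive cells with Myc and high Hes would fit trapped progenitors. Section the other three transgenic brains for small foci too. The more telling test is lacZ at E10.5 to E12.5, with overnight staining and sectioning, since whole mounts can miss sparse cells. Early forebrain signal would support transient activity. If there is none, fragment-driven Cre with a Rosa26 reporter is more sensitive. A negative trace alongside early Myc staining would point to the Notch construct itself.

You probably needn't rebuild for the E18.5 thyroid result, provided founders without lumps show it and the defect follows Myc-positive cells within each gland. Check the hypothalamus and pituitary TSH staining, though, because reduced TSH can lower Nis and Tpo at this age.

For stable lines or postnatal work, I would change drivers, as insulators won't remove activity intrinsic to the fragment. The thyroglobulin promoter is simplest, but starts around E14.5 and may miss your window. Pax8-Cre with Rosa26-stop-NICD acts earlier, but also hits the kidney and midbrain-hindbrain region. Avoid Nkx2-1-Cre, which would target the same forebrain cells. Meanwhile, keep the heads and lungs from every founder, since lung also expresses Nkx2-1.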